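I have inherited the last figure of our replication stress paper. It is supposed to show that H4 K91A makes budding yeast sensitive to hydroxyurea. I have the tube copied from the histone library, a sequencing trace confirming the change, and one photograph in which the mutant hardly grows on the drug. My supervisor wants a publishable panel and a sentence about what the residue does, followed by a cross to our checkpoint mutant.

The natural first move is to repeat the spots in triplicate beside the library wild type. That would give me a better photograph of the same tube, including any extra mutation or ploidy change it has picked up. The severity is no guarantee either, since a striking drug sensitivity can be absent from a reconstructed strain.

So my effort belongs in making the mutant again. I will integrate the marked K91A cassette at one H3-H4 locus in a clean haploid, verify the junctions and sequence, and bring in the second locus deletion by crossing. The wild-type cassette gets identical treatment. I will freeze several independent isolates early and plate them with and without hydroxyurea, in case they grow poorly even untreated.

Every parent and final isolate gets flow cytometry beside haploid and diploid references. A diploid would mate happily with our checkpoint mutant and leave dead spores resembling an interaction.

If sensitivity recurs and cosegregates with K91A, I can credit the substitution. For now, my sentence reads, "The library K91A strain is sensitive to hydroxyurea."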